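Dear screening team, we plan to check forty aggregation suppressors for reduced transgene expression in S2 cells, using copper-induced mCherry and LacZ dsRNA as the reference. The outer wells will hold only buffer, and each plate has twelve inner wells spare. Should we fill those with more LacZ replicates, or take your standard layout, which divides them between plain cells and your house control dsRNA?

Dear colleagues, edge evaporation would normally come up first, but your buffer border addresses that. The layouts differ in whether one manipulated group defines normal by itself. Any activity in such a group gets built into the scale, concealing similar activity in the samples. In fly neurons, an inactivated blocker of synaptic release can slightly alter branching, possibly through residual activity, and so mask a subtle effect of the active version.

Your LacZ dsRNA could likewise lower mCherry, perhaps through a single short host match. If it left 80% of normal signal, a 10% tolerance would admit true losses of 28%, and you would retain expression artifacts.

Please take the standard layout. Hits that equal LacZ may be lowering expression just as much as it does, and extra replicates cannot expose that. We don't know that yours is biased, so induce all wells identically and estimate both controls' ratios to untreated cells, with confidence intervals from independent runs. Keep LacZ if all agree well within your tolerance, and replace it if it alone is low.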